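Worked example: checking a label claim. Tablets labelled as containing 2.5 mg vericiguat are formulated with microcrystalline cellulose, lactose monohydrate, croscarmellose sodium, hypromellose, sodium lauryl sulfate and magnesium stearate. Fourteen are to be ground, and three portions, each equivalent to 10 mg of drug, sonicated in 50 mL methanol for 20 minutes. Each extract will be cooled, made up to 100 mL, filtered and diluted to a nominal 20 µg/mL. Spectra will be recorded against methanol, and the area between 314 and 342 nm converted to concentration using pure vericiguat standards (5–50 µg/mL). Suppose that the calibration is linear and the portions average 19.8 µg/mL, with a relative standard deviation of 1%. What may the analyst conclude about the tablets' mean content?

The quantities fit together. Fourteen tablets nominally contain 35 mg, enough for three 10 mg portions. Each portion in 100 mL gives 100 µg/mL, and a fivefold dilution gives 20 µg/mL, comfortably within your calibration.

Because the standards contain only drug, any absorbance from the excipients would be counted as vericiguat. However, none of those listed has an appreciable chromophore between 314 and 342 nm. Cellulose and croscarmellose are removed by filtration, along with much of the lactose and stearate, and what dissolves is essentially transparent there. Fine particles could add area by scattering, but a clear filtrate diluted fivefold should contribute very little beside the drug's absorption band.

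The opposite risk is low recovery through incomplete extraction or adsorption to the filter, which good precision would not reveal. Here the drug need only reach 0.2 mg/mL, from ground powder with 20 minutes of sonication, and methanol discourages adsorption. For a substantial loss to be hiding behind this result, the tablets would need an almost exactly matching excess of drug or interference, and nothing suggests either. Cooling before making up to volume also removes the expansion error from sonication.

The analyst may conclude that the mean content is 19.8/20, or 99.0% of the label claim, which is about 2.48 mg per tablet. With three portions and a 1% relative standard deviation, the 95% confidence interval from analytical scatter is roughly 96.5–101.5%, so the result is consistent with the labelled 2.5 mg. This describes the average of the fourteen pooled tablets and does not establish uniformity between individual tablets.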